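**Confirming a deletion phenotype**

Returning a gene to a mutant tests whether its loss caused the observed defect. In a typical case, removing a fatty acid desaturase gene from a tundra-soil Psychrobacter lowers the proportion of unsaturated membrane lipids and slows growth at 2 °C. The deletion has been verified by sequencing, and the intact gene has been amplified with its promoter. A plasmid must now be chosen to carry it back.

Unless a vector is already proven in the strain, choose a shuttle with a native Psychrobacter replicon. The familiar broad-host-range plasmid pBBR1MCS-2 may enter these cells yet fail to replicate, a defect that improved mating cannot cure. Adding a native plasmid's replication module can make it usable. Because findings vary by laboratory, and the unmodified vector serves in at least one strain, test candidates empty in the mutant itself. Recover intact plasmid from purified transconjugants, and score resistance after unselected growth lasting as long as the cold assay. Insert the desaturase gene once maintenance is confirmed.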